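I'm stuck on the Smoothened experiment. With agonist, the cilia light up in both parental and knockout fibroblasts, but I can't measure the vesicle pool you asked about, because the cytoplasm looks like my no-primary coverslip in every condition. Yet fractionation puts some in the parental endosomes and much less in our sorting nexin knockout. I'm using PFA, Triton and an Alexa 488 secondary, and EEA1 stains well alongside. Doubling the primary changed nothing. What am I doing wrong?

My best bet is that the vesicle pool is too sparse for a conjugated secondary, which can still show the concentrated ciliary pool. While parental cytoplasm is blank, you can't detect a loss there.

Try amplifying: biotinylated secondary (1:250), avidin-biotin-peroxidase in azide-free block, then fluorescent tyramide (1:50, initially 20 minutes). It may not work for your antibody, so titrate on parental cells until signal clears background without plateauing, then develop both lines identically. Background rises too, so include no-primary and Smoothened-depleted controls. Expose for the cytoplasm even if the cilia saturate, and measure within an EEA1 mask. Tyramide blurs puncta and is nonlinear, so avoid vesicle counts and fold changes. Score cilia on unamplified coverslips, where Alexa 647 avoids green autofluorescence.

Triton may also be extracting Smoothened from vesicles while sparing EEA1, which crosslinks readily. Fix in 4% PFA for 15 minutes, quench with 50 mM ammonium chloride, and compare Triton with 0.05 to 0.1% saponin. Keep saponin in the block, antibodies and washes, because its effect is reversible.

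Also check that your agonist treatment matches the fractionation, since it redistributes the protein. Epitope masking is less likely, but an antibody against another region would test it.

If none of this works, use tagged Smoothened at low expression for localisation and let the fractionation carry the endogenous comparison.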